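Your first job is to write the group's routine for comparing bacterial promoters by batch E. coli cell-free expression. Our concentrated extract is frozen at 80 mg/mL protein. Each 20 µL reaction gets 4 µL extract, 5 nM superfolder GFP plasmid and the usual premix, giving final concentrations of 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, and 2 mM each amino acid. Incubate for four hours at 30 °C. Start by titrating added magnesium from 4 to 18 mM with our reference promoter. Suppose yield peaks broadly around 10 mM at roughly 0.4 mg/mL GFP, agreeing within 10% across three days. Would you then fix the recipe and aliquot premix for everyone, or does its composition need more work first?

My inclination would be to fix it, but let me see whether anything in the composition argues against that. The extract sounds concentrated, yet 4 µL in 20 µL gives 16 mg/mL protein, an ordinary working level. The 80 mM creatine phosphate is substantial, and both it and the phosphate it releases bind magnesium, as do the nucleotides. But your titration was done with all of those present, and it found a broad peak well inside the tested range. Small pipetting errors in magnesium should therefore matter little.

Could the reaction be short of materials? At about 27 kDa, 0.4 mg/mL GFP is roughly 15 µM, or about 3.5 mM of incorporated residues. Even an amino acid making up a tenth of the protein would need only about 0.35 mM of the 2 mM supplied. At roughly four high-energy phosphates per residue, translation uses about 14 mM against your 80 mM. Extracts also consume energy and amino acids in side reactions, so this does not prove that synthesis continues for four hours, but I see no built-in shortage. The lower CTP and UTP are reasonable too, since ATP and GTP also have to drive translation.

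Might more tuning raise the yield? Possibly, but you need a reproducible comparison, and 0.4 mg/mL is easily measured and already agrees within 10% across days. What those results do not tell me is whether a strong promoter at 5 nM could saturate the translation machinery and compress the differences between constructs. That is only a possibility, and the remedy would be less DNA, which leaves the premix unchanged.

So yes, I would fix the recipe at 10 mM added magnesium and freeze single-use aliquots for everyone, and I am confident the composition needs no more work. In the first comparison, I would include a short plasmid dilution series of the strongest promoter to confirm that output still tracks template at 5 nM.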